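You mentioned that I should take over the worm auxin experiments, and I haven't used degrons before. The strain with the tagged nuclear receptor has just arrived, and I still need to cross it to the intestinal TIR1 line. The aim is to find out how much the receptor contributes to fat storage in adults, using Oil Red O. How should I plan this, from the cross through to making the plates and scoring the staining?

Allow about three weeks for the cross.

1. Cross TIR1 males to tagged hermaphrodites, single the F2s and identify double homozygotes by PCR.
2. Add IAA to cooled NGM at 1 mM from a 400 mM ethanol stock. Pour matched ethanol plates, store them dark and cold, and seed with concentrated OP50.
3. Treat synchronised young adults for 48 hours at 20°C, confirming intestinal depletion by fluorescence if the tag allows.
4. Include wild type and both parents, with and without auxin, because the tag or auxin-independent degradation can shift fat beforehand.
5. Fix in 60% isopropanol, stain with freshly filtered Oil Red O, and measure intestinal intensity blind at fixed exposure, using 30 worms per condition in three repeats.

Check the TIR1 allele first, since F79G needs 5-Ph-IAA instead, at about 5 to 50 µM.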